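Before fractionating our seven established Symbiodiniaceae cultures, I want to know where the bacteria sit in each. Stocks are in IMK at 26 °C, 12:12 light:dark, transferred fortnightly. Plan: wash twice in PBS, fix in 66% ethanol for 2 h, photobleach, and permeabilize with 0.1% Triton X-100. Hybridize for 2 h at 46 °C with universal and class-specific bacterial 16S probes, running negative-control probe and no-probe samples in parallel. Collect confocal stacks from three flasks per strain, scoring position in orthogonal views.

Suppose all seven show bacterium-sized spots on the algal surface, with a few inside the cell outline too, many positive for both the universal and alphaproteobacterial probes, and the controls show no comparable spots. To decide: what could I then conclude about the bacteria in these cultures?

Symbiodiniaceae contain chlorophyll and autofluorescent inclusions, so the first question is whether the spots could be algal material. To explain the result, that material would have to survive ethanol and photobleaching, resemble bacteria in size, and appear in both probe channels while being absent from the no-probe samples. Nonspecific probe binding would similarly have to spare the negative-control probe. With matched imaging settings, neither explanation is likely.

Position is the next question. Confocal axial resolution is roughly 0.5 to 1 µm, so a bacterium on top of an alga can appear to lie just within it. The algae are roughly 10 µm across, however, and orthogonal views can readily distinguish a spot a couple of micrometres deep from one on the surface. Blur makes only the peripheral spots ambiguous. Internal calls are strongest in intact cells, away from division furrows.

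Finally, the PBS washes remove most free-living and loosely attached bacteria, and permeabilization may leave some internal ones unlabelled. These losses could be large enough to distort the proportions in each location, but they do not undermine the bacteria that are seen. Chance deposition is also a poor explanation for attachment that persists through repeated washing in all seven strains.

The supported conclusion is that all seven cultures contain bacteria closely attached to the algal surface, with a smaller detected population inside the cells wherever orthogonal views show clear enclosure. Many are Alphaproteobacteria, as shown by their double labelling. The images do not establish species identity, viability, benefit to the alga or the size of the population in the medium. They provide a sound basis for proceeding with surface-associated and intracellular fractions, with the medium and washes retained to capture the loosely associated bacteria.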